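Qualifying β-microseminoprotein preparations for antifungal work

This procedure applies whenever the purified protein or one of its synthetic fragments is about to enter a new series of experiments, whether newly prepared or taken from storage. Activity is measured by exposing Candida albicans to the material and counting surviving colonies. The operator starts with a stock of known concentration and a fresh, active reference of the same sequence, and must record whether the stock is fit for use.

1. Never record a stock as inactive without testing it with EDTA. Bound calcium suppresses killing and can persist in acidic buffer containing no added calcium. It is the likely, though unproven, reason for reversible losses in storage.
2. Prepare replicates of buffer (A), EDTA (B), sample (C) and sample premixed with equimolar EDTA (D), typically 25 µM each. Condition B exposes any toxicity from the chelator.
3. Run the reference with EDTA to establish that the dose is adequate and to fix the acceptance level.
4. Give each tube roughly 10,000 cells in an equal volume of low-salt pH 4 buffer. Plate after four hours at 37°C, as shorter exposures need validation.
5. From the counts, report 100 × (1 − C/A) as existing activity and 100 × (1 − D/B) as recoverable activity. Either can qualify a stock, but only the first applies to chelator-free work, so note which passed.
6. Before rejection, double the EDTA in B and D in case chelation was insufficient. Rejection requires repeated failure with an effective reference and normal survival in B.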